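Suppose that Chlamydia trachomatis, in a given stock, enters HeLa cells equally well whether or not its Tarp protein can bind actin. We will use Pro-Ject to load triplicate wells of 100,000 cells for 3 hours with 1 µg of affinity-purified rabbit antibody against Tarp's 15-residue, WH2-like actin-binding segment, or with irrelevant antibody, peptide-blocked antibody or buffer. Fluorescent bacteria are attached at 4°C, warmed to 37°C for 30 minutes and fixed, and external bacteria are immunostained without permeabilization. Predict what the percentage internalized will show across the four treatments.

If entry doesn't need Tarp to bind actin, blocking that site can't itself lower uptake, so I need to ask what else differs between the wells.

The antibody could recognize host WH2 proteins such as WAVE2. That error wouldn't cancel, because irrelevant antibody lacks the activity and the peptide would block it, mimicking a specific Tarp effect. But WH2 motifs share mainly a helical pattern and a few actin-contacting residues, with considerable sequence divergence. Antibodies against one 15-residue sequence would have to bind the native host protein well and neutralize much of its pool. That is possible but unlikely, and I'd pursue it only if entry fell.

Loading cells with protein could also disturb uptake slightly. However, the three antibody groups share that burden, and the buffer wells would reveal it. Scoring internalized bacteria as a fraction of all cell-associated bacteria also largely removes differences in attachment.

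I therefore predict about the same percentage internalized in all four treatments, within well-to-well scatter. Anti-Tarp should produce no specific reduction, leaving nothing for the blocking peptide to rescue.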